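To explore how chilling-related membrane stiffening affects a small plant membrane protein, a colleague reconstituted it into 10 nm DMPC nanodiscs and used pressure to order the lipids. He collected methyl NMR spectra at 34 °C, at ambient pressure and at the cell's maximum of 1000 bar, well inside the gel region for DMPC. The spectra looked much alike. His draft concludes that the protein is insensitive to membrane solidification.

Measure the lipid transition in the discs that contain the plant protein before drawing this conclusion. The DMPC diagram is a fair guide to empty discs, but even one small inserted protein can hold off gelation for another 600–650 bar. In effect, the lipid melts about 10 °C lower. Both of his spectra may therefore describe a mostly fluid membrane.

First, he should estimate the midpoint by multiplying the degrees above 25 °C by 60 bar and adding the protein offset. At 34 °C, that gives 540 plus 600–650 bar, or nearly 1200 bar, which his cell cannot reach. The offset is borrowed from a single β-barrel system. A plant protein with a different hydrophobic thickness could shift the transition by another amount or even the other way, and the formula should not be extended outside 25–35 °C.

Second, he should move to about 25 °C. Loaded discs are expected to begin fluid there and reach their midpoint near 600 bar.

Third, he should follow acyl-chain proton intensity in both loaded and empty discs, pausing for 15 minutes at each 100 bar step. The gap between the sigmoidal inflections gives his own offset. Persistently strong signals call for cooling, whereas initially weak ones call for warming.

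Fourth, he should verify that the inflection shifts upward in a warmer run and is absent with a low-melting unsaturated analog. A featureless decline would not demonstrate gelation.

Fifth, he should take his phase labels from the loaded sample. Beyond its transition, he can claim gelled outer lipids, but the two shells next to the protein probably remain fluid-like. That picture comes from simulations without a scaffold, and his spectra cannot resolve individual shells.

Finally, he should compare protein spectra across the measured transition, looking for broadened lipid-facing methyls and population moving into second interior peaks. If nothing changes even then, he can report no detectable response to outer-lipid gelation.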